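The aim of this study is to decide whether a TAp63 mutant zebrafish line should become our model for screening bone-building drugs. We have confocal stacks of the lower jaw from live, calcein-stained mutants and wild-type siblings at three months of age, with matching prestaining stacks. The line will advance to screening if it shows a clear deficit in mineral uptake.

Projecting each stack and measuring the entire jaw could select a line with only a skin defect. Calcein enters the dead caps of breeding tubercles, which TAp63 loss reduces. Caps also shed within a day and regain staining after 7–14 days, which could later imitate drug rescue.

We will therefore identify these superficial hollow cones in orthogonal slices, remove the epidermis before projection, and quantify uptake in a landmark-defined dentary region. Because this correction rests on anatomical reasoning, the line advances only if the deficit persists and micro-CT or histology supports it.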